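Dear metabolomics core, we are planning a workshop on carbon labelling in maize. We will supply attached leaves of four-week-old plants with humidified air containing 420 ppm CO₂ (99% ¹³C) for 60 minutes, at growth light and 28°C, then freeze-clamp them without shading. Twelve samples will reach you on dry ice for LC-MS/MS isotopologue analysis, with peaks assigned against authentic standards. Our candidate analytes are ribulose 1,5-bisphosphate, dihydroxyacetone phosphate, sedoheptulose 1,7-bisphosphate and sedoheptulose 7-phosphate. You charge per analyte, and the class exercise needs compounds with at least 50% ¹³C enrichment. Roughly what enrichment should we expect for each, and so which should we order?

The measured enrichment is the average ¹³C fraction across every extracted molecule of a compound. It matches that of the working Calvin cycle only if nearly all those molecules take part in the cycle. Both turnover and the share of inactive material must therefore be considered.

Turnover is ample. Active Calvin cycle pools are replaced in seconds to minutes. In maize, label first crosses the C4 shuttle, and slow exchange with malate and sugars returns some old carbon, but an hour should bring active pools to about 80–90%. Clamping without shading preserves them, and authentic standards make mistaken identity unlikely.

Ribulose 1,5-bisphosphate is concentrated in bundle sheath chloroplasts and continually consumed by Rubisco, so it should approach that level. Dihydroxyacetone phosphate occupies both bundle sheath and mesophyll, but rapid exchange of triose phosphate and phosphoglycerate connects the two. Sedoheptulose 7-phosphate should also label well, since transketolase reversibly links it to other sugar phosphates.

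Sedoheptulose 1,7-bisphosphate is less secure. Its active pool must be highly labelled, because it supplies sedoheptulose 7-phosphate, but that pool can be small. Aldolase can also form the compound outside bundle sheath chloroplasts, where little of its dedicated phosphatase is available to clear it. Any slowly exchanging material would be extracted along with the active pool, and a standard could not distinguish them. For illustration, one third at 85% mixed with two thirds unlabelled gives only about 28%. A well-labelled product therefore does not guarantee a well-labelled precursor in a whole-leaf extract.

Order ribulose 1,5-bisphosphate, dihydroxyacetone phosphate and sedoheptulose 7-phosphate, expecting roughly 80–90% for each, with good confidence that all exceed 50%. Omit sedoheptulose 1,7-bisphosphate. Its forecast is roughly 20–40% and much less certain, but the risk of dilution by an inactive pool makes it a poor purchase for this exercise.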